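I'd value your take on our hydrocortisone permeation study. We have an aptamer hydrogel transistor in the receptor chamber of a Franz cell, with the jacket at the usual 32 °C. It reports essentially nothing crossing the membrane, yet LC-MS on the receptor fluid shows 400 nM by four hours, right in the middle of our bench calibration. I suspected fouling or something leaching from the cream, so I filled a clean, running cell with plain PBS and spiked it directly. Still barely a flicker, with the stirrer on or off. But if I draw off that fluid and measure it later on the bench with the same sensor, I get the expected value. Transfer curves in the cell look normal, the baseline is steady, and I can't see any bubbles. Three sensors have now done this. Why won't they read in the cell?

My best bet is temperature. Your calibration and successful readings were on the bench, and the withdrawn fluid had time to cool. Hydrocortisone is neutral, so the sensor reports the aptamer's change of shape. Warming alters the unbound fold, and if that already resembles the bound one, binding is silent. The signal can even reverse. Warming can also weaken binding or melt a short complementary strand.

Run the same cell with the jacket at bench temperature and spike to 400 nM. Any silent window depends on sequence and medium, so compare blank and spiked PBS in vials at several temperatures from 18 to 37 °C, and again after cooling. A sign reversal points to shape change. At 32 °C, titrate in receptor fluid, extending into the micromolar range and allowing 20 to 30 minutes to equilibrate. A reproducible, dose-dependent response in either direction can be calibrated, but a flat one cannot.

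If that leaves too little sensitivity, try 1 to 2 mM magnesium chloride, provided your study allows it, or a slightly more stable stem or complementary strand. These help if the structure is melting, but stabilizing an already folded aptamer can suppress the signal further. The lasting fix is an aptamer screened for signal on your sensor at 32 °C.

If the cool cell also fails, suspect the electrical arrangement. Match the bench gate position and immersion depth, then briefly unplug the circulator to check for a ground path.

Meanwhile, keep the study at 32 °C, since cooling changes permeation. Read timed aliquots at your bench calibration temperature, correcting for replaced volume, or use a cooled flow loop for continuous data.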